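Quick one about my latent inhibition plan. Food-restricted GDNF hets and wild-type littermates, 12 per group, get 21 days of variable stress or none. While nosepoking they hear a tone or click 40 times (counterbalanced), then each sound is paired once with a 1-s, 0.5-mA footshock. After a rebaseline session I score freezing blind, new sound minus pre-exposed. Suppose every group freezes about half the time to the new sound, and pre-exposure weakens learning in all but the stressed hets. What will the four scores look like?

Each score is a within-mouse difference, so it depends on how far freezing to the pre-exposed sound falls below freezing to the new one. The new sound gives about 50% in every group. Wherever pre-exposure weakens learning, the familiar sound should give less than that, and the subtraction will be positive. Where pre-exposure has no effect, both sounds should give about 50%.

One possible concern is that stress or reduced GDNF changes general fearfulness, shock sensitivity or activity, pushing freezing against a ceiling or floor and compressing the difference. That would require freezing near the ends of the scale, or clearly different conditioning between groups. Equal, mid-range responses to the new sound make this unlikely and leave ample room to see a reduction.

Another is that the stressed hets might score zero because they generalize between the sounds or freeze to the chamber throughout. To erase the difference, they would have to treat a tone and a click as nearly interchangeable, or have baseline freezing approaching the cue response. The sounds are quite distinct, the rebaseline session should reduce contextual fear, and pre-cue freezing can be read from the same recordings. Counterbalancing also prevents any inherent advantage of either sound from favouring the new cue. Neither concern overturns the prediction under the stated assumptions.

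The unstressed wild types, stressed wild types and unstressed hets should therefore all have positive scores, while the stressed hets should score near zero. As a rough illustration, 25% freezing to the pre-exposed sound would give about +25 percentage points in each of the first three groups, although their exact sizes need not match. The stressed hets lose latent inhibition by freezing more to the pre-exposed sound than the others do, and the pattern should be tested as a genotype-by-stress interaction on the difference score.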